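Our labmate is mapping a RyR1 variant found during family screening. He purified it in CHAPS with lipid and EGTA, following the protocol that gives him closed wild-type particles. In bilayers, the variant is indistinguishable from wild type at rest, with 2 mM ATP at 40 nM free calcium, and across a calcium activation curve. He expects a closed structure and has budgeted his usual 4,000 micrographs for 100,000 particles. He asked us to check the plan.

The plan is reasonable. An unexpected open majority becomes a concern when a mutation sensitizes the receptor, allowing the opening bias of a CHAPS preparation to tip it over. Resting recordings alone would leave that possibility unresolved. His variant also behaves like wild type under mild stimulation and across the calcium curve, so the sensitization that would cause trouble is absent. His closed wild type is the appropriate guide.

He should freeze the variant with his usual buffer and support, then classify the first images as he normally would. The micrograph requirement is N/(p × f), where N is the particle target, p is the usable yield per image and f is the closed fraction. With a yield of 25 and nearly all particles closed, 100,000 particles require about 4,000 micrographs.

He should then confirm closure from the inner helices and gate radius, and compare the map with identically processed closed wild type. There is no reason to add a modulator or reserve extra sessions to find a rare closed class.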